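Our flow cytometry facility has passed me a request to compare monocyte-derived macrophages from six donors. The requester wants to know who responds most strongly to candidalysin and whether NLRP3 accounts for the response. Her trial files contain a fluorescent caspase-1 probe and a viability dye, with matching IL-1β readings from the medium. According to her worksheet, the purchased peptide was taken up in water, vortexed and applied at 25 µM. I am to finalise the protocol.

Before adjusting any gates, I need to know what the cells received. This peptide dissolves poorly in water, and vortexing can leave most of it in micrometre-sized clumps. That would explain needing such a high dose. Since ingested clumps can set off NLRP3, differences between donors might reflect how their cells handle particles. Gating out debris afterwards cannot undo that stimulation.

I will request unopened powder and take it straight into undiluted DMSO at 1 mM. My pilot will centre on 1 µM and lower, with a final 1% DMSO in all samples and a vehicle-only viability check. I will pick a dose at which IL-1β is still climbing.

Before dosing, I will look for clumps at 200× in the old and new dilutions. Then I will run each with and without an hour's pretreatment with 2 µM MCC950, plus a nigericin control. If blockade occurs only where there are clumps, I will not credit it to dissolved peptide. The literature is divided, and cell-line findings may not carry over, so I will test this on one donor first.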